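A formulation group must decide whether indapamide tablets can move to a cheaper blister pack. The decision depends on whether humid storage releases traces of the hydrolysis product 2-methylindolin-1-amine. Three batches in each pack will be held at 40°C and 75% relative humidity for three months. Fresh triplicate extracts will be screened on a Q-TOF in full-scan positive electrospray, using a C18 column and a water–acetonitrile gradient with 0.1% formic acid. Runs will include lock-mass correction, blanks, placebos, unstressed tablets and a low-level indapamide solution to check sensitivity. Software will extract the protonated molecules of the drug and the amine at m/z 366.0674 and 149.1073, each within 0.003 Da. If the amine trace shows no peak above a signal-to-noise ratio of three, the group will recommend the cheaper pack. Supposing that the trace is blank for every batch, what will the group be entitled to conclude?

A blank trace tells us that the amine is scarce only if the amine, when present, would give an ion at m/z 149.1073. That mass is correct for protonated C9H12N2, and lock-mass correction makes drift outside a 0.003 Da window unlikely. The blanks and placebos guard against false peaks, while the dilute indapamide solution rules out a generally insensitive instrument. Notice, however, that no sample contains a known amount of the amine.

Can the drug stand in for it? In indapamide, the nitrogen attached to the indoline ring is stabilised by an acyl group. Hydrolysis removes that group and leaves a small, reactive hydrazine. It should protonate readily in formic acid, but its weak bond between nitrogens may break in the source. Loss of ammonia would move the signal to about m/z 132.081, while oxidation could move it to 147.092. The software would miss both, and greater mass accuracy would not help.

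The amine could also disappear before reaching the instrument. Hydrazines oxidise in air and condense with carbonyl compounds, including lactose if the tablets contain it. Fresh extracts limit losses in the vial, but cannot undo three months of reaction in a warm tablet. Nor would a steady indapamide peak settle the matter, since trace hydrolysis would be lost in the ordinary variation of that large signal. Three batches extracted in triplicate would simply share these blind spots.

We cannot tell from the structure alone how much intact ion will survive, but the risk of a false negative is substantial. The group would be entitled to conclude only that this method detected no ion at that mass. That would not establish that the amine is absent or that the packs protect equally well.

The recommendation should therefore wait until they have spiked authentic amine into powdered tablets at the lowest level that would change their decision, and carried it through the whole method. Its full spectrum will show which ion to follow, and its retention time will distinguish it from fragments of indapamide. If the spike is recovered and the stored tablets remain blank for that ion, they can report that free amine is below that level.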